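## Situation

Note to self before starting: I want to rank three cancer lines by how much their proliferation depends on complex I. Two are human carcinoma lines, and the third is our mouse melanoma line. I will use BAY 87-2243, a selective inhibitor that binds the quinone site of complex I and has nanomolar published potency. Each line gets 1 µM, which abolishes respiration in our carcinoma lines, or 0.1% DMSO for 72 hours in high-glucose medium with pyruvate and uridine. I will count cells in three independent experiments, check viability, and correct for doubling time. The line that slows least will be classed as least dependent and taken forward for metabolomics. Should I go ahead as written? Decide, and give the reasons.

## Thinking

The ranking treats a small growth effect as evidence of low dependence. That holds only if complex I is equally blocked in every line and the culture conditions allow dependence to show.

Different growth rates could distort the comparison, but the doubling-time correction handles that. Direct counts avoid the artefacts of metabolic readouts, viability separates death from slowing, and the solvent is matched. None of these needs changing.

Equal blockade is less secure. The dose abolishes respiration in the two human lines, but nothing stated shows that it does so in the mouse line. A micromolar dose of a nanomolar inhibitor seems a generous margin, and complex I is well conserved. However, that potency belongs to the cells in which it was measured. The quinone site is partly built from mitochondrially encoded subunits that vary between species, and a small change can weaken binding of a synthetic inhibitor while leaving the enzyme functional. Drug efflux could have the same effect. Resistance in this melanoma is only a possibility, but the selection rule would favour it: an incompletely inhibited line would slow least and go forward, and its metabolomics would describe cells that were still respiring.

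The medium also matters. Pyruvate and uridine are the standard supplements that let cells without a respiratory chain grow. Uridine should matter little here, since pyrimidine synthesis feeds electrons in downstream of complex I. Pyruvate, though, regenerates NAD+ and so replaces a main contribution of complex I to proliferation. All three lines may slow only modestly, with their order reflecting how well they use that bypass.

The experiment should not go ahead as written. First measure oxygen consumption in the mouse line at 1 µM, and check that rotenone causes no further fall. If it does cause one, switch all three lines to an inhibitor and dose that fully block each. Then run the planned counts with and without pyruvate, and choose the line for metabolomics from the pyruvate-free ranking.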